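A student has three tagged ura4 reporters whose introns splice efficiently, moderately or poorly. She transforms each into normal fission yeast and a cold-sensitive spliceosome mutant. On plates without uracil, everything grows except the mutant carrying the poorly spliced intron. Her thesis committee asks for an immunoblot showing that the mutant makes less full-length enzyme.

1. Why might the usual choice, the reporter that worked best on plates, fail?

Colonies need less enzyme than blots do, so even her normal strain could give a blank lane.

2. How should she choose instead?

She should blot all three in both strains, seeking a strong normal band that clearly weakens in the mutant. The moderate intron is the likeliest candidate.

3. Does the mutant's growth with that intron disqualify it?

No. Enzyme levels can fall substantially and still sustain growth. She should retain the poor intron for plates and present all three together.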